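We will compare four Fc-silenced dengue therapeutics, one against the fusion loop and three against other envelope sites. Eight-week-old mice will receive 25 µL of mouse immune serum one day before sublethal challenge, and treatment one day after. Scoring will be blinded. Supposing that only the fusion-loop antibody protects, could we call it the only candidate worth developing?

Comments. The design stages one contest and generalises to another. When molecules compete for a surface, the outcome depends on where both sides bind. Treatment probably involves such competition with enhancing antibodies, whose targets differ between mice and humans. Your winner may therefore just suit mouse serum. On limited evidence, antibodies that lose in that model can protect against human serum, so the other three remain undecided. Amend as follows:

1. Add at least two human convalescent sera, from primary infections with serotypes other than the challenge.
2. At each serum's peak enhancing dilution on K562 cells, test candidates at 1,000 ng/mL. Cutting infection by more than half provisionally predicts protection, and is a better guide across epitopes than neutralization or avidity.
3. Pilot the serum doses, then test all four candidates in mice.
4. Drop only those that fail in the human-serum animals.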